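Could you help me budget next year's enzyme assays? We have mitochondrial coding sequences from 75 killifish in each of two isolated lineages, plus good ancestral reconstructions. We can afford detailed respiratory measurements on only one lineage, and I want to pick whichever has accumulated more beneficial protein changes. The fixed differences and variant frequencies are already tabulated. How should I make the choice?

The natural first move is to rank the lineages by a = kA − kS × R, using variants at 15–75% derived frequency. Here kA and kS are replacement and silent fixations, and R = replacement polymorphisms/(silent polymorphisms + 1).

That could send your budget to the lineage with more harmful baggage. Mitochondrial sweeps fix weakly deleterious mutations, and excluding the high-frequency variants that betray them tends to score them as beneficial. Treat each lineage separately.

1. Group unfixed variants as L (below 15%), M (15–75%) or H (above 75%). For each group, average i × (variants carried by i fish) across all i, zeros included, obtaining WA for replacements and WS for silent changes.
2. Compute D1 = R(L) − R(M), D2 = WA(M) − WA(H), and D3 = 2WA(H) − WA(M) − WS(H) × R(all), bootstrapping entire sequences.
3. Use M plus H for hitchhiking, shown by clearly positive D1 and a positive initial estimate. Use M for clonal interference, shown by D1 near zero, negative D2 and positive D3.
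4. Distrust both if D2 is strongly negative and D3 is zero or less, since background selection can conceal much adaptation. Consider asymptotic McDonald–Kreitman extrapolation there.

Compare the rankings under both windows before spending. This guidance comes from simulations and supplies no exact correction, so treat a ranking that flips as provisional.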